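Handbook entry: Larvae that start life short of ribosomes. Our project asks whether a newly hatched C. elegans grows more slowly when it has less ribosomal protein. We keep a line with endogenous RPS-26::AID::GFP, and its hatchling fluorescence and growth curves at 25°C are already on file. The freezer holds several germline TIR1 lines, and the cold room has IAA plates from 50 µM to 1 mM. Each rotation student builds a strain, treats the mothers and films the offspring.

Cross in *sun-1p::TIR1* before testing any doses.

1. Make both loci homozygous. This driver acts in the germline and early embryo, whereas *gld-1p* can leave hatchlings undepleted even at 1 mM.
2. Give L4 mothers 250 µM IAA for 24 hours, keeping untreated siblings because the tag itself reduces size.
3. Check hatchling fluorescence per area, since the driver evidence covers only this protein. Expect roughly a tenth less.
4. Measure growth off auxin about 2.5-6 hours after hatching, because the slowdown fades as protein recovers during L1.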